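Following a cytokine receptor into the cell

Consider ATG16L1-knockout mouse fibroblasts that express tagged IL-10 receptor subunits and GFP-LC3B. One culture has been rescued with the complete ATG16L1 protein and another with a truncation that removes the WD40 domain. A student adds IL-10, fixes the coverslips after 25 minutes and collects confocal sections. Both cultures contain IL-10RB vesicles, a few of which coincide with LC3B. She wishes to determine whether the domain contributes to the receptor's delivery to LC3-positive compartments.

The telling detail is that even the fully rescued culture shows little overlap. A fixed image reflects arrival rate multiplied by residence time, and this receptor's stay is probably short. She should therefore repeat the stimulation in bafilomycin A1, after pretreating for one to two hours at a suggested 75–100 nM. Overlap should rise and become visibly WD40-dependent. Bafilomycin does abolish certain other WD40-dependent responses, but sharing a domain does not imply sharing drug sensitivity. Because support for this approach is limited, she should verify the separation in her own cultures.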